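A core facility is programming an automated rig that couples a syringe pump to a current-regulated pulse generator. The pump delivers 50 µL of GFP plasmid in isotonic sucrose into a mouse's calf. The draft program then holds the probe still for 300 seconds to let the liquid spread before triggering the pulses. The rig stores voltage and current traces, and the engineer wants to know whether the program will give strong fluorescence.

**What happens during the hold?** Conductance, initially lowered by sucrose, rebounds. Expect about 40% of the reduction to vanish by 60 seconds and all by 300, possibly with an overshoot.

**Why doesn't regulating current protect the result?** Since V = I/G, rising conductance G lowers the voltage and field. Even a minute's hold may halve expression.

**How should the program change?** Arm the generator beforehand and trigger it as the pump stops. Because recovery may vary between rigs, confirm that I/V during the pulse is below the uninjected value.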